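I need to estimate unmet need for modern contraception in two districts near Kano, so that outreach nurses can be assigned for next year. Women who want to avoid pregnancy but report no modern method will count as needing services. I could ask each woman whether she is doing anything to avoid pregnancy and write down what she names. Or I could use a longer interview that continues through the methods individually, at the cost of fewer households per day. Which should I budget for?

I'll budget for the longer interview. Any user I miss could end up counted as needing services. At selected sites in Nigeria, Ghana, DRC and Kenya, describing and asking about each method after an open question usually adds a few percentage points to reported modern use, and implant and injectable reports can roughly double. That could change where the nurses go.

Results differ between labs, with some finding no modern gain, so I need a pilot in both districts. I'll ask the open question first, then describe and ask about every unmentioned method, even when a woman has denied use. The two sets of answers get separate columns.

The extra reports could be missed use or overreporting. With consent, I'll check implants and injectables against clinic records. If prompt-only reports are confirmed about as often as volunteered ones, that points to real use of those two methods. Much poorer confirmation suggests overreporting.

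If a gain survives, I'll keep the prompts, calculate unmet need both ways, and send nurses first where both figures are high.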